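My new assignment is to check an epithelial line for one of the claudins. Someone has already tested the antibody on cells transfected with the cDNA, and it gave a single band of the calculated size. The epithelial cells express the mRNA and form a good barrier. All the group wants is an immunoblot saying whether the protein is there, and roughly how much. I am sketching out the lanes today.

How will I recognize the right band? Size alone won't do. Many native claudins run as monomers, but some stay assembled in SDS. Claudin-23 can sit at 32 kDa after transfection yet near 130 kDa in colonic cells. That example is too narrow to predict mine, so without an endogenous precedent in this cell type, I'll leave the position open.

That means an uncut membrane spanning around 15 to 250 kDa, imaged top to bottom. The deciding lanes will be my epithelial cells with a non-silencing control and two unrelated siRNAs against the claudin, grown to the same density and maturity. Bands that weaken with both count, wherever they are. Bands that ignore an effective knockdown probably aren't mine. I'll stain parallel coverslips to see the junctional signal weaken too. The transfected lysate stays only as evidence of antibody recognition.

Then I'll quantify what passed and note its mass, plus how I lysed, reduced and heated. For anything high, observed mass over monomer mass gives a rough subunit count, without proving composition.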